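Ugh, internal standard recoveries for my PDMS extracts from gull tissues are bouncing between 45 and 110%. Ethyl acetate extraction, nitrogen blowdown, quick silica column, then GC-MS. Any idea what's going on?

My best bet is the blowdown, especially if some vials go dry. Add about 100 µL of isooctane or nonane as a keeper, use gentle nitrogen at no more than 30 °C, and stop at 0.2 to 0.5 mL.

Next is leftover ethyl acetate, which changes the elution strength on silica and lets lipid through. Exchange into hexane twice before loading, use one consistently activated batch of silica, and check that your elution volume is sufficient.

Third is lipid or silicone oligomers affecting the GC response. Change the liner, wipe the sheets well, and pre-extract new PDMS thoroughly. Siloxane ions at m/z 207 and 281 will show up in a full scan.

Your existing data may separate these. Losses mainly of volatile standards point to evaporation, losses of the more polar ones to silica, and erratic injection standard areas to the GC. Reinject one low and one high extract, then spike triplicate tissue extracts before blowdown, before silica and just before injection, and see where the scatter enters.

If matrix remains the problem, use 40 to 44% sulfuric acid silica, provided you don't need acid-sensitive analytes such as dieldrin. Your results so far may well be usable if matched labelled standards went in at the start of extraction, since they correct for these losses.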